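## RPL24C-YFP can hide a release block

In Arabidopsis root meristems, the C-terminally tagged ribosome assembly factor RPL24C-YFP is normally about as bright in the cytosol as in the nucleolus. Knocking out the OPNR complex, its proposed release machinery, lowers that cytosolic signal. Yet in knockout callus, native RPL24C accumulates in cytosolic 60S fractions. Looking for the usual rise in the substrate's fluorescence would therefore make you miss its retention.

The bright baseline may mask retention, although this is not established. Alternatively, the tag may disrupt recycling, because it sits on the tail that the complex is predicted to grip. Why the signal falls is unknown.

## Image YFP-NOG1-1 instead

YFP-NOG1-1 is normally nuclear and gains cytosolic signal after the same knockouts. BUD20-YFP also works, although its pattern differs.

1. Introduce YFP-NOG1-1 into your inducible knockout line.
2. Induce five-day-old seedlings with 5 µM β-estradiol.
3. After three days, image several induced and age-matched mock-treated roots with identical settings.
4. Verify the knockout. Loss of an mScarlet tag on the targeted protein is one workable way.
5. Score an increase in background-subtracted cytosolic intensity, judged against variation among control roots.

This readout is indirect. That NOG1-1 leaves only after RPL24C is inferred from yeast, and its specificity for this step in plants is not established.

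For evidence on RPL24C itself, one workable method is mass spectrometry of cytosolic 60S fractions. Extract callus without detergent six days after induction, separate it on 15% to 60% sucrose, and normalize protein intensities to total signal. Expect more RPL24C, NOG1-1 and BUD20 than in wild type. This measures co-sedimentation rather than release itself.

## If you want to keep a tagged substrate

Image it in induced and mock-treated samples as above, with the knockout verified. If it starts mainly nuclear and rises in the cytosol, keep it. Otherwise, switch reporters and examine 60S fractions before ruling out a block. This check shows whether the reporter responds, but cannot distinguish masking from a tag artefact. Validate the tag before claiming a species difference.

## Choosing a reporter for your system

The fall is known for one fusion in Arabidopsis root meristems, three days after induced knockout of OPNR, CDC48D or CIP111. Whether it extends to other tags, times, tissues or plants is not established. The 60S enrichment is known in OAP1 and CDC48D knockout callus.

Imaging the substrate works for RSL24D1 in cultured human cells and for yeast Rlp24, despite some baseline cytosolic signal. Keep reporters already shown to reveal retention there. Run the check on any new fusion or unfamiliar system, and start with YFP-NOG1-1 in Arabidopsis roots.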